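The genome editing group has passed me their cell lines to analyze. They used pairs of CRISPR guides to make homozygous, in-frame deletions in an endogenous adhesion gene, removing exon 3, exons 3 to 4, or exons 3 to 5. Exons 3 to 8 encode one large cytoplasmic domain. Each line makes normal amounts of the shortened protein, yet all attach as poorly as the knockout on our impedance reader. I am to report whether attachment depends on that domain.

Losing part of a domain can damage a protein more than losing all of it, whether the deletion is made in a plasmid or a chromosome. These alleles all retain exons 6 to 8. The piece those encode could misfold or interfere with the rest of the molecule while protein levels stay normal. So I may be looking at one artifact in three lines, and a larger deletion might restore attachment.

1. I will map the exon junctions onto the predicted structure and a conservation alignment, since exon edges need not match the edges of a fold.

2. Above all, I will request alleles that remove the entire domain. I want two or three versions with slightly different junctions in the flanking linkers, using repair templates where needed. Sequencing the transcripts will confirm splicing and reading frame.

3. I will ask for a reciprocal truncation that keeps the domain and removes what follows, to see what that side does alone.

4. I will run all lines on the same plates, including any with abnormal protein localization, after checking that the reader resolves weak attachment. My measure will be 100 × (edited − knockout)/(parental − knockout), plotted against the last residue deleted.

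5. I will verify any upturn in separately derived clones, since clonal variation could imitate it. Expressing the inactive forms in parental cells will probe dominant interference, though a negative result cannot clear a fragment of disabling its own protein.

Should attachment return, I will report the domain as dispensable in this culture assay, along with any shortfall. Should every complete deletion fail while the protein accumulates and binds its other partners, a requirement is better supported, and conserved-site alanine edits come next. How commonly such reversals happen is not established. Today I can report only that these three deletions abolish attachment.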